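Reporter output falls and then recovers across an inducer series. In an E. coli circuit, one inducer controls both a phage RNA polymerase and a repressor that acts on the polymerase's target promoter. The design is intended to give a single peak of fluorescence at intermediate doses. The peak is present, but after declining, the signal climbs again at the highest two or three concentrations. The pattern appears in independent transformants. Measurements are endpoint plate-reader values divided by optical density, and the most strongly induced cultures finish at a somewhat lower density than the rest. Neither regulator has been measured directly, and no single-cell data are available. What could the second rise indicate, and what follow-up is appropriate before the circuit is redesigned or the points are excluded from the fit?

The second rise is most likely real leak. Repressed T7-family promoters retain output proportional to polymerase level, which extra repressor does not remove, so once repression plateaus, rising polymerase lifts the signal again. Slower growth could also explain it: stable reporter is diluted less, and dividing by a lower OD inflates any background. Burden may also select cells that have lost repression.

First inspect raw fluorescence and OD separately, subtracting blanks. Then repeat as a time course with a reporter-free control and a constitutive reporter, comparing production rates per OD during exponential growth. If the rise disappears, change the measurement or cap the dose. If it persists, use cytometry. A uniform shift suggests leak, calling for less polymerase, a weaker promoter or a different operator arrangement, while a bright subpopulation calls for checking plasmid retention and sequence.

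Keep the points unless an artifact is demonstrated. Calibrate both regulator cassettes with reporters, and check whether a leak term linear in polymerase level fits the rise.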